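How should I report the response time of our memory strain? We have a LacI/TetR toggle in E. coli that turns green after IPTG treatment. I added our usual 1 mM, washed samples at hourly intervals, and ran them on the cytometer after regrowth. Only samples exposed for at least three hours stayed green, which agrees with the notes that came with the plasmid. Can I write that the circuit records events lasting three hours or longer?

Best answer: Add "at 1 mM IPTG", and test stronger pulses before calling it a minimum. A dose that works when left in the culture can be far too weak for a brief exposure, probably because it inactivates the repressor slowly or incompletely. Five times more can shorten hours to roughly half an hour. Agreement with earlier notes at the same dose cannot exclude this.

Try 1, 2.5, 5 and 10 mM, each for 15, 30, 60 and 180 minutes, checking that growth is normal. Merely doubling the dose could miss the threshold. Wash twice, regrow for several doublings, and count cells above a gate set on uninduced cells. Pulse a construct without the feedback repressor too. It should go dark, or you may be seeing leftover inducer or reporter.

For each concentration, find the shortest pulse giving the fraction you need. Go higher until gains stop or growth suffers, then refine the timing. Report dose, duration, fraction on and time since washout. Evidence for the size of the gain is limited, so let your grid decide.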